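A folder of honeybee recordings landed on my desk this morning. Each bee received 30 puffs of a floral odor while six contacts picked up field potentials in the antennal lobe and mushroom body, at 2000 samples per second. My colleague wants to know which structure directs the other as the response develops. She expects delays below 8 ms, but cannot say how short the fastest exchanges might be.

With the fastest exchanges unknown, I won't downsample. That makes pooling the puffs into one General Linear Kalman Filter risky, because ordinary adaptation constants would let it follow noise and lose the driver without spoiling the fit. Each puff therefore gets its own filter, with 16 lags and both constants at 0.03. Averaging squared partial directed coherence afterward should suppress chance links, although peaks will come late. I have no validation for bees, so I'll see whether early flow leaves the antennal lobe, as anatomy predicts, and persists when I adjust the settings.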